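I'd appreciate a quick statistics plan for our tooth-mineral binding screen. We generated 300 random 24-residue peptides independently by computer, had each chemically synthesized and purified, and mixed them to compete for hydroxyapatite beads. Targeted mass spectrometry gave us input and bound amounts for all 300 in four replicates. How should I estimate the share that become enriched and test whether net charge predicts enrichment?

Treat each peptide as an independent unit. Libraries propagated in cells can accumulate near-identical descendants of one insert, which must be grouped into families before counting. Your peptides were drawn independently and made chemically, and you measured only those targets, so no lineage can contribute extra entries.

Test each peptide's log ratio of bound share to input share across replicates, controlling the false discovery rate. Report significantly enriched peptides over 300 with a binomial interval. Then regress mean log enrichment on charge, using one row per peptide. Enrichment here means outcompeting the mixture's average.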